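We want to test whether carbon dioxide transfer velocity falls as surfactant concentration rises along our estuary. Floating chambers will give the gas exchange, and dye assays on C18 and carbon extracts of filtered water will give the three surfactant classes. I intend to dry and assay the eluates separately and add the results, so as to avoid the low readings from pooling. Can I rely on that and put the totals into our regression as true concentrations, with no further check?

Yes, you can rely on it to avoid the pooling loss. In one estuarine water at least, pooling lowers all three classes and can erase the cationic signal. Separate handling protects you whether the cause turns out to be extra masking or loss during drying.

However, nobody has shown that the higher totals are closer to the truth. The classes still interfere within each extract. In standard mixtures, anionic SDS can hide most or all of cationic CTAC, while CTAC inflates nonionic readings. Adding two results can also count background twice. If the mixture changes along your estuary, these errors could distort your slope.

Redissolve each separately dried eluate in about 4 mL of water. Take 1.1 mL each for the anionic and cationic assays and 1.5 mL for the nonionic assay. Subtract a procedural blank for each cartridge type before summing, and do the same at every station.

Fit transfer velocity against each class total as a dye-assay estimate, and treat the cationic values as lower bounds at stations with anionics.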